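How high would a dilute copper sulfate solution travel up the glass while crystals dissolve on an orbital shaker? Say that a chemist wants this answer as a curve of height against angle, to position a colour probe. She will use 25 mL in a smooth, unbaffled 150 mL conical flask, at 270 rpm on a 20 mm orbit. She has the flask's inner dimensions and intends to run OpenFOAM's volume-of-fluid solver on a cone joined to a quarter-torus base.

A simulated height curve arises from liquid being driven around whatever wall the solver is given. At n revolutions per second on an orbit of diameter d₀, the flask moves on a circle of radius d₀/2. The liquid therefore feels a rotating horizontal acceleration of (2πn)²d₀/2, here about 8.0 m/s², and piles up against the side.

To derive that wall, let R be the maximum inner radius, r the corner radius and α the cone's angle from vertical. The corner arc has its centre at radius R − r and height r. After turning through θ from the floor, it reaches radius R − r + r sin θ and height r(1 − cos θ).

A quarter torus stops at θ = 90°, pointing straight up. The cone leans inward by α, so the slope jumps. In OpenFOAM, for 40 mL of water in a 250 mL flask at 250 rpm, this kink lowers the crest and tail, by about 15 mm at worst, and adds a false shoulder, despite moving the wall by under a millimetre. That figure need not apply to her flask, but an error in the same direction would put the probe too low.

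The slopes match when θ = 90° + α. Substitution places the junction at height r(1 + sin α) and radius R − r(1 − cos α), so she should extend the arc to that point and start the cone there. In the water case, this removes the shoulder and most of the height error.

She should then apply the acceleration, with k-ω SST turbulence and a first wall layer of about 140 µm as starting settings. The curve is the height where liquid fraction crosses 0.5 at each angle, sampled 50–1050 µm from the wall in 200 µm steps. An almost level trace represents film, so she should move inward until the bulk liquid appears.

Her glass is smooth and the longer arc costs almost nothing, so she should position the probe using the tangent model.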